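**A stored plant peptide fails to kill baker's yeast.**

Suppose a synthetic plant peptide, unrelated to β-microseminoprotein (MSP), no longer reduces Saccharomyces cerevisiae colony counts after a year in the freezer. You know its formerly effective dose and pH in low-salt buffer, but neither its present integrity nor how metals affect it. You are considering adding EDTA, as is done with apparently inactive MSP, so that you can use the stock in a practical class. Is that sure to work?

**Answer.** No. EDTA is one troubleshooting option here. The rescue is known for purified MSP against one Candida albicans strain in low-salt buffer, and the evidence for stored MSP peptides is thin. Your peptide and yeast may behave differently, and EDTA can disable a peptide that depends on a metal.

Without the test, you risk discarding usable stock. A comparison with buffer cannot distinguish ruined material from material that would kill with a chelator, and a sample with no added calcium can still contain metals. Whether they matter to this peptide is unknown.

**Procedure.**

1. Return to the dose, pH, buffer, cell number and incubation that previously gave killing.
2. Prepare replicate tubes of buffer, EDTA alone, peptide alone, and peptide with EDTA. In both EDTA conditions, match the peptide's molar concentration.
3. If you have fresh active peptide, run it with and without EDTA too. This checks the assay and shows whether the chelator interferes with the peptide.
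4. Incubate, plate and count. Compare EDTA alone with buffer first, then compare the combination with EDTA alone.

**Interpretation.** Killing by the combination does not prove that a metal was blocking the peptide. EDTA might instead make the yeast more sensitive to a partly deteriorated stock, which the EDTA-only tubes cannot rule out. Any recovery may also be incomplete.

**Action.** If EDTA kills by itself, lower its concentration and repeat. If nothing kills, verify the assay with known active material, then check the stock's integrity or replace it. A wrong sequence or extensive cleavage always calls for replacement. Use the old stock with EDTA only if your own test shows enough killing and the exercise tolerates a chelator, and state the requirement in the handout. Otherwise, order fresh peptide.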